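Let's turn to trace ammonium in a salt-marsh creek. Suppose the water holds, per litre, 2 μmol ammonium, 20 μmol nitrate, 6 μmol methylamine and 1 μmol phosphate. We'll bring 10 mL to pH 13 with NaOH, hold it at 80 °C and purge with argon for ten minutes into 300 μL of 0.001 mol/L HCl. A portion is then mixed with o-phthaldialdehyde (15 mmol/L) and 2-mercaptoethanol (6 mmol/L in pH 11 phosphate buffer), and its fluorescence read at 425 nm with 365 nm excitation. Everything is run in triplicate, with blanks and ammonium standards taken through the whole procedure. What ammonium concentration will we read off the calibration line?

Let's start with what the fluorimeter sees. o-Phthaldialdehyde and mercaptoethanol form fluorescent isoindoles with primary amines generally, so our selectivity depends on what reaches the trap. Nitrate and phosphate stay behind, and we have no reductant to turn nitrate into ammonia. Methylamine, however, has a pKa near 10.6, so at pH 13 it is almost entirely neutral, and it strips from water about as readily as ammonia.

Could the trap run out of acid? We have 0.3 μmol of HCl against at most 0.02 μmol of ammonia and 0.06 μmol of methylamine, so it holds both. We therefore deliver roughly three methylamine molecules for every ammonia.

Now we ask whether the optics rescue us. The methylamine product has its maxima near 340 nm excitation and 455 nm emission, but its bands are broad and our settings still catch them. To keep the error below 10%, its response would have to be under about 3% of ammonia's. With mercaptoethanol, primary amines generally fluoresce much more strongly than ammonia, so that is implausible. If we removed all the ammonium, this creek water would still give a substantial signal, and neither blanks nor ammonium standards would warn us.

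We will therefore read well above 2 μmol/L. The apparent value is 2 + 6r, where r is methylamine's relative response through the whole procedure. Equal response gives about 8 μmol/L, and tens are plausible, but only a methylamine standard can fix the number. To measure ammonium itself, we should replace mercaptoethanol with sulfite, which is far more ammonium-selective, and verify it against that standard, or separate the trapped ions by cation chromatography.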